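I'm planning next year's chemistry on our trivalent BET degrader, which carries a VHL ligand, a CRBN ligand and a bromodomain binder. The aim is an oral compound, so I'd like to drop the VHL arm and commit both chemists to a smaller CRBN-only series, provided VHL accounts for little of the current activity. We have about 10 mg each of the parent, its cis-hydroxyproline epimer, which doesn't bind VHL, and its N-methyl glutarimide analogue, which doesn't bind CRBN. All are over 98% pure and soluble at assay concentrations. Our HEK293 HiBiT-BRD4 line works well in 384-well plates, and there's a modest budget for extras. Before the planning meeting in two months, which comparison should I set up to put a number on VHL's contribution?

The obvious comparison is parent against cis epimer, since the epimer keeps CRBN binding and loses VHL binding. HiBiT light, though, reports how much tagged BRD4 remains in the well. That depends on how much compound reaches the cytosol as well as on which ligase it recruits.

For a molecule this large, entry may well be limiting. Inverting the hydroxyl can change internal hydrogen bonding, folding and efflux without changing mass. A weaker epimer could therefore mimic a VHL contribution, while a more permeable one could conceal it. Purity and solubility make contamination and precipitation unlikely explanations, but say nothing about intracellular exposure.

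The N-methyl analogue has the same weakness and answers a different question, namely what VHL can do alone. If the ligases are partly redundant, it could degrade well even though VHL is dispensable. Toxicity and interference with luciferase seem smaller concerns during a short exposure, and full concentration curves should reveal any hook effect.

Removing VHL from the cells lets the same molecule serve on both sides of the comparison. Competition with free VHL ligand would be quicker, but incomplete blockade could understate the contribution. A CRISPR knockout pool in the existing reporter line should fit the budget and two months. It will stabilise HIF and might alter transport or BRD4 turnover, which gives the epimer a useful role, because it should be indifferent to VHL loss except through such indirect effects.

I would compare the parent in VHL-knockout and control-edited pools, using concentration curves over the first few hours, each normalised to its own vehicle. The number to report is the fraction of initial degradation rate lost at a relevant concentration, with roughly a quarter or less justifying the switch. My two checks would be confirming near-complete VHL loss by immunoblot and running the epimer in both pools. I am fairly confident this will measure VHL dependence in these cells, although a smaller series must still establish its own potency and oral exposure.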